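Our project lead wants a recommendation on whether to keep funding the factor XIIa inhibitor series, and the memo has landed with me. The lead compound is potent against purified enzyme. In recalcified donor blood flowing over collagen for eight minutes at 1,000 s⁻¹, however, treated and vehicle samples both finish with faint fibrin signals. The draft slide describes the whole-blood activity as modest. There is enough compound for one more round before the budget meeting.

I cannot recommend stopping on these data, because an inhibitor can only remove the fibrin that would otherwise form. The decision should rest mainly on collagen with immobilised tissue factor (TF). My instinct says TF would mask factor XIIa, but under these flow conditions it can raise fibrin while leaving part of it XIIa-dependent. Leaving it out may have undersold our compound.

I will lay down paired 2 µL spots of 50 µg/mL fibrillar collagen I, wait an hour, rinse, add about 500 pM TF to the downstream one, and block. Since extra TF hastens onset, I will titrate it using vehicle and corn trypsin inhibitor (CTI), aiming for vehicle fibrin to accumulate chiefly from four to eight minutes.

Each donation must cover vehicle, our compound, CTI (40 µg/mL from collection), inactivated factor VIIa (1 µM), and both references together. Just ahead of the chamber, ten volumes of blood will meet one volume of buffer with 63 mM CaCl₂ and 32 mM MgCl₂. I will photograph platelets and fibrin at two-minute intervals, threshold out platelet-bound fibrinogen, and log fibrin onset.

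My memo will show baselines and Δ, meaning vehicle minus inhibited coverage, by donor and surface. Δ(with TF) − Δ(without TF) will show whether collagen alone understated the effect. I will not quote percentages from near-background baselines.

Support for this approach is slim and findings elsewhere are mixed, so our own controls have to justify it. TF must accelerate fibrin, inactivated factor VIIa must suppress it, and dual blockade must exceed either single blockade. If CTI does nothing, I will adjust TF and withhold my verdict. If CTI works and our compound fails, I have a real concern. Either way, the memo will make no claims about venous shear, soluble TF, heavier TF coatings or static plasma.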